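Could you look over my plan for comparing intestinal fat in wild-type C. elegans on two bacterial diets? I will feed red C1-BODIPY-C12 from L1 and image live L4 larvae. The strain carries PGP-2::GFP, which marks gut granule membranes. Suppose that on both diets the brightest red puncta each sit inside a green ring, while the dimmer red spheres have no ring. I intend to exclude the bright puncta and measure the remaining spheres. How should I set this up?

Your exclusion is right. Dropping bright objects causes trouble in newly formed daf-2 dauers fed this dye from L1 at 25°C. There the bright structures are predominantly lipid droplets, and the pattern remains in glo-4 mutants that have no gut granules. In your L4 larvae, though, the bright puncta would be enclosed by a gut granule membrane protein. That identifies them directly, whatever makes the dye collect there, and counting them would inflate your fat measurement.

Set up the work as follows.

1. Place synchronized L1 larvae on each diet with the same dye concentration and at the same temperature. Pick L4 animals by their anatomy, because diet can change how quickly they develop.

2. Image the same intestinal region in every animal, collecting red and green channels with fixed settings. Choose an exposure that reveals the dim spheres without letting the bright puncta spread over their neighbours.

3. Use the green channel to outline the granules, including the interior of each ring. Remove the red objects inside those outlines. This excludes the puncta you intended to exclude, and it keeps the rule consistent if one diet gives brighter labelling overall.

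4. Look at a few overlays to make sure that the mask has not clipped adjacent unringed spheres. Then measure the number and diameter of the remaining red structures with one procedure for both diets.

5. Summarize the values for each worm and compare diets across independently grown plates. If droplet size differs, confirm it with Oil Red O in fixed siblings of the same stage.

The marker already answers the question of what the bright puncta are, so you do not need another cross to justify removing them. Go ahead and exclude the ringed puncta as gut granules.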